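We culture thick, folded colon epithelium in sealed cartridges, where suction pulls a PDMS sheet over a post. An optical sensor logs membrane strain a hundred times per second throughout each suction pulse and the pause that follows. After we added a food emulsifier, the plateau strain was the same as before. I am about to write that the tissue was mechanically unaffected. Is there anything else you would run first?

That conclusion could label damaged tissue as intact, because the plateau mainly reflects PDMS. Epithelium that adds negligible stiffness can still delay the return substantially. Fit your traces following abrupt venting to ε(t) = ε_rest + A·exp(−t/τ_c), omitting any instant drop. Then remove the cells with trypsin and repeat using identical suction plumbing. If the emulsifier shifted the retardation time τ_c toward this baseline, suspect damage. Success has been uneven across labs, so confirm that stripping a healthy cartridge shortens τ_c by more than it varies between pulses.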